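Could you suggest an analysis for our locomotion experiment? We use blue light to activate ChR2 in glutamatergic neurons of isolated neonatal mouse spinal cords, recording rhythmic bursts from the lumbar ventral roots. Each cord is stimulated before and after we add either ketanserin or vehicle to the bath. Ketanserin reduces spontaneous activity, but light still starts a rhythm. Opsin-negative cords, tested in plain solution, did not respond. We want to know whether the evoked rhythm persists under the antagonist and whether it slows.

Bursts recorded from an isolated cord arise without any input from the eyes or brain. That makes your existing controls suitable. In an intact mouse, a drug that suppresses activity can change the response to visible flashes, and opsin-free animals must receive the drug too before a remaining response is credited to stimulation. Your preparation cannot see the light, so use the usual analysis.

Set one burst detection rule and apply it blind to treatment. For each cord, measure the proportion of stimuli that start a rhythm, the burst frequency and the left-right alternation. Average repeated trials so that each cord contributes one value per measure and period.

Calculate the change from before to after addition, then compare those changes between ketanserin and vehicle cords, with confidence intervals. The vehicle group accounts for rundown.

If light reliably starts an alternating rhythm under ketanserin, report that the optogenetically evoked rhythm persists at that concentration. Give any slowing alongside it, since persistence still allows the blocked receptors to contribute.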